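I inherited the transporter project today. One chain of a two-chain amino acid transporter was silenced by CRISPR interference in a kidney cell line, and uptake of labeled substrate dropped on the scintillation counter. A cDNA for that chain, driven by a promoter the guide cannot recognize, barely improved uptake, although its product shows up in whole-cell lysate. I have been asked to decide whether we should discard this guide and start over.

Counts like these can arise when the added chain outnumbers its available partner and never assembles, even though nobody silenced the partner. So I can't blame the guide yet. I'll give silenced cells empty vector, each chain separately, or both together, and compare uptake with a non-targeting control. I'll also put the partner and the pair into unsilenced cells, in case they raise uptake anyway. If only the pair restores transport, that supports a specific effect. I don't know that the partner is limiting here, so the guide stays until I've tested it.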